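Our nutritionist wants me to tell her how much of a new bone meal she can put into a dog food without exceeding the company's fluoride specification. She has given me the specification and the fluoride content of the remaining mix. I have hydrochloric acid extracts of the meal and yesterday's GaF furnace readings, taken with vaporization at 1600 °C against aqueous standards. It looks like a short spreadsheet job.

The maximum meal fraction is (L − B)/(M − B), where L is the limit, B is fluoride in the remaining mix and M is fluoride in the meal. Everything depends on M, and I cannot trust yesterday's value.

Bone supplies both calcium and phosphate. At 1600 °C, calcium can hide around a fifth of the fluoride, probably as CaF, which would make me approve too much meal. Phosphate pushes readings upward, increasingly so with heat. I cannot assume they cancel.

I will scan 1000–1600 °C and remeasure just above the signal maximum, presumably near 1300 °C. That one-fifth figure is only a loose guide for bone, so I will test recovery at our calcium and phosphate levels.

After diluting toward 0.1 mg/L, I will spike an equally diluted portion with 0.1 mg/L and use c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), with integrated absorbances. Lingering phosphate structure will mean further dilution, because spiking leaves overlap uncorrected. Then I can convert to mg/kg, confirm by electrode and calculate her inclusion rate.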